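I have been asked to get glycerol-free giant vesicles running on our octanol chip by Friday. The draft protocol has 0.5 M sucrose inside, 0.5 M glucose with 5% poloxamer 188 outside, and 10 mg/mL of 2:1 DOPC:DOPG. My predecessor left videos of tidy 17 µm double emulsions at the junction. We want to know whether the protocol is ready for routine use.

Those videos end before the risky moment, when the octanol peels away from the membrane. With no glycerol present, 5% poloxamer can tear vesicles open at that stage. It may be fine here, since experience across labs runs from almost complete loss to reliable survival, and nobody has established why.

My first job is therefore a short run with dye in the core and a fluorescent lipid. Filled rings would mean I can keep the surfactant level. Oil drops on a glowing background, with hardly any vesicles, would mean rupture. In that case I will try 0.1% w/v poloxamer outside and 0.02% inside.

I might then find survivors stuck with oil caps. Our solutions are salt-free, so I can borrow fixes that come from a single setup. I would slow the stream to roughly 1 mm/s in a channel about 14 µm high, which squeezes the droplets slightly. I would also move to 25 mg/mL lipid at 2:1 DOPG:DOPC. Any remaining caps get a one-minute spin at 2,000 × g, followed by another dye count.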